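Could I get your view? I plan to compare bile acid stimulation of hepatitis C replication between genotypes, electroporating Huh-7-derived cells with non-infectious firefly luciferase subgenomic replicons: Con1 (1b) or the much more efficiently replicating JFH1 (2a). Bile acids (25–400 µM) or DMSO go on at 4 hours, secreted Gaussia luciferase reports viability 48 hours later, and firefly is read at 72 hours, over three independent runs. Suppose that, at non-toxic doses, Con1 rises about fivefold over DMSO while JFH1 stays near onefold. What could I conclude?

Each ratio measures how far a replicon can rise above its own baseline, and these baselines are very different. JFH1 amplifies rapidly in Huh-7-derived cells and commonly plateaus within roughly one to two days, when host resources become limiting. Con1 replicates much less efficiently and has room to increase. To erase a fivefold stimulation, JFH1 need only be near that cellular ceiling by 72 hours, which is quite likely. Normalizing to DMSO cannot restore the missing headroom, and diluting the lysate would fix only detector saturation.

The additions also have other actions. Bile acids are detergents and signalling molecules that can alter growth, secretion and translation, while DMSO can affect hepatoma cell growth and differentiation. However, matched DMSO largely accounts for the solvent, and a general effect on luciferase or cell number would have to approach fivefold while sparing JFH1 wells. That is unlikely at non-toxic doses, particularly if the medium is washed away before lysis. Residual luciferase from electroporated RNA should also have mostly decayed by 72 hours.

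Gaussia accumulates in the medium and is sampled about 20 hours before firefly, so it could miss late toxicity at the highest doses. Such damage is unlikely to produce a fivefold Con1 increase or hold JFH1 at onefold across the dose range.

The supportable conclusion is that bile acids increase the Con1 signal, most likely through replication, while JFH1 shows no further increase under these conditions. This does not establish that genotype 2a is unresponsive, because genotype is confounded with replication efficiency and a ceiling could readily hide stimulation. JFH1 should be read during its rise, at roughly 12–36 hours, and ideally tested as an attenuated variant replicating at Con1-like levels, with polymerase-dead controls for translation effects. Stimulation there would reveal masking, whereas a flat response despite clear headroom would support an isolate difference. A genotype claim would need additional isolates.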